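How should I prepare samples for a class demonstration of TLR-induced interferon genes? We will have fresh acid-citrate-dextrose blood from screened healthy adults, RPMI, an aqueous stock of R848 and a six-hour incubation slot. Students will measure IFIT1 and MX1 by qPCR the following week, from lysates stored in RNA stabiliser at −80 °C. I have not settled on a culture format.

A week's delay might raise fears for the RNA, but stabilised frozen lysates will keep. Format could matter more, because a ligand's behaviour in isolated cells does not always carry into whole blood. There, the oligonucleotides CpG-C and ORN-8L can give mainly IL-1/NF-κB genes without interferon, possibly because of plasma. Findings are mixed, and users of those reagents should check their own assay.

That concern applies to oligonucleotide agonists, and R848 is a small molecule that induces an interferon signature in just your conditions. You can use the simple whole-blood method.

Dilute the blood 1:1 in RPMI, add R848 at its usual working concentration, and incubate for six hours at 37 °C beside an unstimulated well from each donor. Have the students calculate induction against that well, and tell them that inflammatory genes will rise too.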